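To count rare innate lymphoid cells in mice, immunologists select cells that carry a Rorc reporter but lack T cell receptor staining. Ordinary T cells also carry the reporter, however, and some display so little receptor that they pass, greatly swelling the count.

To delete a gene in mouse kidney, geneticists use γGT-Cre. It can also act in the spine, which the usual tissue checks omit, possibly causing deformities that are then attributed to the kidney. Both tools reach more kinds of cell than their reputations suggest.

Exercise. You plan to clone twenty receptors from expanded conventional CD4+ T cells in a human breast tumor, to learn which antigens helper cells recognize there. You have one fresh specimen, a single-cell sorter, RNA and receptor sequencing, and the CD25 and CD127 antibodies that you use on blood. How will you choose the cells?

Solution. Selection would rest on markers proven elsewhere, so unexamined populations may qualify and have their traits ascribed to the intended one. CD127 stands where the reporter and the driver stood, and regulatory-like cells would be the hidden T cells or spine. You could report an antigen as a helper target when regulatory cells are what recognize it.

The particular fact, known from only a few breast tumors, is that CD25+CD127+ cells can resemble activated regulatory cells (Tregs). They also carry many Treg clones, so counting them as conventional can inflate the apparent overlap. Index-sort all CD4+ cells, and distinguish CD25-negative, CD25+CD127-low and double-positive groups. Compare FOXP3, CCR8, LAYN and CTLA4 among them. Choose your twenty from CD25-negative cells lacking that program, and note whether each clone also occurs in either other group. Keep the double-positive data separately, because these cells, unlike simple contaminants, may be an intermediate.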